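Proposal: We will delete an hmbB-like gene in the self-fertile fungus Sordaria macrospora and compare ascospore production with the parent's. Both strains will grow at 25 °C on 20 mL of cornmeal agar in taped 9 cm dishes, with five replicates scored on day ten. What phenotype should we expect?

Review: Both strains get a single environment, which will penalise the mutant if its requirements have shifted. Similarly, an oil pretreatment that suits lipid membranes can leave lipid-polymer ones leaky, possibly by disturbing their seal. You may therefore see apparent sterility that depends on your plates.

In Aspergillus nidulans, hmbB deletions are nearly barren on taped or ordinary unsealed plates, but form some normal-sized fruiting bodies on deep, unsealed agar, probably through intermediate oxygen restriction. These lie at the colony perimeter and fill over four to six weeks while viability drops.

Whether Sordaria behaves likewise needs testing. Add unsealed plates at both 20 mL and 40–45 mL for each strain, score colony edges separately, and extend spore counts and germination tests to two, four and six weeks.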